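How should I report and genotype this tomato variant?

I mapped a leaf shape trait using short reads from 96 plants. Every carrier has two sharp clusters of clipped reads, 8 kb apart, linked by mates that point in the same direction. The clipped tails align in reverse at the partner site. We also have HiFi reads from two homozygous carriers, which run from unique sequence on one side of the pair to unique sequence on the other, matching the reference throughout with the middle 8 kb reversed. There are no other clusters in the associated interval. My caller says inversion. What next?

Report it as an inversion, with the two clusters as its breakpoints.

Clusters like these can mislead when carriers have DNA that the reference lacks. Reads from that DNA may settle on a short matching repeat somewhere else and be clipped where the match ends, producing a sharp, carrier-specific signal at an intact site. With short reads alone, you would need to sequence across each site before believing it.

Your HiFi reads already cross the entire variant and are anchored in unique sequence at both ends. They show both junctions in place and contain no extra DNA, so you can proceed in the ordinary way.

1. Take the junction coordinates from the HiFi alignments and refine them with the split short reads. If a few identical bases make a junction ambiguous, give its position as a range.

2. Write one inversion record in your VCF, with its start, end and reference version.

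3. In each plant, count the reads and pairs supporting the inverted and reference junctions. At adequate coverage, support for both arrangements indicates a heterozygote, and support for just one indicates a homozygote. Depth inside the segment will not help, because an inversion leaves copy number unchanged.

4. Settle poorly covered plants by PCR. Pair one outside primer with either of two inside primers, each chosen to amplify one orientation, and include plants of known genotype as controls.

5. Add inversion genotype to your association model as a covariate and see whether any signal remains.

6. Annotate genes and possible regulatory elements at the junctions and within the segment. Showing that the inversion changes leaf shape will still take functional work.

7. Check the orientation in wild relatives before saying which arrangement is derived.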